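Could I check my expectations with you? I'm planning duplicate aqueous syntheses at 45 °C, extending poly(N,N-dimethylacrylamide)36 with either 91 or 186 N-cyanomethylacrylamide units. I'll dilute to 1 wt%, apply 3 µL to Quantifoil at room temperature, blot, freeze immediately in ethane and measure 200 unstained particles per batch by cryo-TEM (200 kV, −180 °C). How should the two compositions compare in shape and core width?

The starting point is block balance. The soluble poly(N,N-dimethylacrylamide) block is about 3.6 kg/mol, while the two core blocks are about 10 and 20.5 kg/mol at full conversion, or roughly 74% and 85% of the chain mass. Doubling the core at fixed stabiliser length favours thicker cores and lower curvature, along the sequence from spheres through worms to vesicles. Within one morphology, width scales roughly as core length to the power of one-half to two-thirds, giving a factor of 1.4 to 1.6.

One possible complication is that poly(N-cyanomethylacrylamide) becomes more water-soluble on heating, so dilution might release chains from its hydrated cores. However, cooling from 45 °C to room temperature strengthens association, and 1 wt% is still about 10 g/L. Wholesale dissolution is unlikely at these block lengths.

Blotting could also deform or select particles. To reverse the comparison, it would have to erase a width difference of around 50% or remove the dominant population. Cores a few tens of nanometres wide fit within ice roughly 100 nm thick, and their hydrogen-bonded chains should rearrange little during blotting. Worms may align without changing width. Exclusion or flattening would matter mainly for large vesicles, which would tend to collect in thicker ice near hole edges.

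The 186-unit composition should therefore have clearly wider cores, by roughly 1.5-fold if the shape is unchanged, and cryo-TEM should report that faithfully. Any shape difference should run from spheres or short worms at 91 units towards longer worms or possibly vesicles at 186, although composition alone cannot locate those boundaries. Widths should be compared within each shape class, since sphere diameter, worm width and membrane thickness are not equivalent.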